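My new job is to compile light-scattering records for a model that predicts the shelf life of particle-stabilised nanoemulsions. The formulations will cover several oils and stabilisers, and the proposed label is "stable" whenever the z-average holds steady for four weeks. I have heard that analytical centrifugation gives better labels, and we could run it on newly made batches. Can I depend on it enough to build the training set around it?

Without it, I risk teaching the model that changing emulsions are stable. Dodecane droplets stabilised by PGMA–PTFEMA particles can undergo a month of Ostwald ripening with a nearly constant z-average, while their polydispersity rises about twofold. How many of our other formulations behave that way is something I will have to check.

Centrifugation does reveal that growth, so I can depend on it for relative change. Using the oil's density for the droplets leaves out the heavier shell, which means my labels should compare aged with fresh material and avoid absolute size cut-offs.

For each formulation, I will request both measurements on replicates at the start and at four weeks, then overlay the volume-weighted distributions. If the standard deviation or coarse fraction increases by more than replicate scatter, the label is "changing", regardless of the z-average. Where the methods agree, I can use that formulation's light-scattering records, polydispersity included, over that period.

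I will train on the checked labels and hold back every "stable" record supported only by a z-average.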